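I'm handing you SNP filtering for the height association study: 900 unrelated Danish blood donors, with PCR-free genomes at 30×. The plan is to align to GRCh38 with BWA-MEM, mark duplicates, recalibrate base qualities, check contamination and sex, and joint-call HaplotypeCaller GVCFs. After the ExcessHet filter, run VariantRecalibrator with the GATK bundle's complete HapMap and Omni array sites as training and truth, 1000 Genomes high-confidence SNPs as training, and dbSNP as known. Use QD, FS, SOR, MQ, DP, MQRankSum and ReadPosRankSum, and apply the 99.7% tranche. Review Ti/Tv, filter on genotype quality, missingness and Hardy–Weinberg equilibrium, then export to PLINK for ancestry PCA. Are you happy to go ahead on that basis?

Following a DNA fragment from a donor's blood to the final genotype, I first ask whether it still represents the inherited genome. Leukocytes can carry somatic mutations and rearranged immune receptor loci, but these are mostly rare, local or at low allele fraction, so they should matter little for height associations in 900 people. The fragment then avoids library amplification, and duplicate marking and the contamination and sex checks cover the likeliest mishaps on its way to a call.

Once it supports a variant, it is judged against the training sites. Could a real Danish allele be rejected because HapMap and Omni never included it? VariantRecalibrator learns the annotation profile of reliable calls, so a novel SNP with similar read evidence can pass. Using the complete resources is also fine, because only sites overlapping your callset contribute. Array sites do favour easy sequence, so 99.7% sensitivity there will overstate sensitivity in repeats, but that is an acceptable limit for this purpose. The less reliable entries in dbSNP cannot distort the model, since they aren't used for training.

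I pause over DP, which would be troublesome with exome capture because depth varies so widely between targets. In uniform 30× genomes, unusual depth is useful evidence of collapsed repeats or mismapping. Nine hundred genomes should also provide ample variants to fit all seven annotations.

Could a true height allele be lost at the other filters? ExcessHet and Hardy–Weinberg tests can mislead in families or strongly structured samples, but these donors are unrelated and come from a fairly homogeneous population. Assortative mating for height should cause only tiny departures at any one locus. Filtering genotype quality before missingness lets poorly supported sites show themselves, and the PCA then provides a way to account for ancestry gradients in height.

I am happy to go ahead as planned. I am fairly confident that the risk of these steps materially distorting the association study is low.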